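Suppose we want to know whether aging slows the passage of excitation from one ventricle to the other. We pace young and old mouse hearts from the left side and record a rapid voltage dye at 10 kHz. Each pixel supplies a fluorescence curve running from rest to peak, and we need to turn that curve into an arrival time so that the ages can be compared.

Light from different depths adds together. Over the thin right ventricle, write F(t) = A·f(t) + B·g(t), where f is the wall's fast upstroke and g is a later, slower contribution, probably septal. Both run from zero to one.

The usual half-amplitude criterion requires F = (A + B)/2. While g remains near zero, this means f = 1/2 + B/(2A). Any positive B thus moves the crossing beyond the wall's own midpoint. If B exceeds A, the crossing must await the slow phase. Expect lateness of around 2 ms.

Differentiating gives F′ = A·f′ + B·g′. A slow component adds much height but little slope, so the steepest point stays nearer true arrival. In practice, about half the error remains.

The procedure follows: inspect minimally filtered curves for two phases, then time every pixel at its Savitzky–Golay derivative peak, using the shortest stable window and checking that it selects the first phase. Compare ages under both criteria. The quoted sizes are provisional, so a 1–2 ms lag with two-phase curves needs confirmation from unipolar electrograms before it is attributed to aging.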